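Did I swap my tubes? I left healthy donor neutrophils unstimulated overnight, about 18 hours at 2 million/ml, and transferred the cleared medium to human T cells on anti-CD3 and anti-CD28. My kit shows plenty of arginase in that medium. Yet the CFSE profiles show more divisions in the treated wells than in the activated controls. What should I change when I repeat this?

People usually predict suppression from an arginase reading, but the kit reports enzyme capacity, which says little about how much arginine has gone. Your tubes are probably fine. Neutrophils release a small stimulatory factor within minutes, while arginase needs roughly 48 to 72 hours of conditioning to outweigh it. Overnight medium can therefore boost division without any inhibitor.

Change the harvest time. Collect at 30 minutes and 24, 48 and 72 hours, measure arginine, and test each against the same donor's activated control. The timing evidence is thin, so find your own crossover.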